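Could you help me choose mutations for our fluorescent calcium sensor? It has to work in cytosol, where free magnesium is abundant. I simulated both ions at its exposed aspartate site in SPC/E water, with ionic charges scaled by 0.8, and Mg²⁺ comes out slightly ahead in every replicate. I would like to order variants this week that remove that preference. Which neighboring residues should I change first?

Calibrate each ion against acetate before choosing any mutations. Using 0.8 for both can underbind Ca²⁺ and hand Mg²⁺ a spurious advantage of around 3 kJ/mol, so the preference you want to remove may not exist.

Try 0.85 for calcium and 0.80 for magnesium, scaling the partner's charges to match and keeping each box neutral. Adjust until the standard binding free energies agree with experimental acetate values, then rerun the sensor. Redesign only against a preference clearly larger than acetate's, and confirm it by titration, since 0.85 is unvalidated for protein affinities.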